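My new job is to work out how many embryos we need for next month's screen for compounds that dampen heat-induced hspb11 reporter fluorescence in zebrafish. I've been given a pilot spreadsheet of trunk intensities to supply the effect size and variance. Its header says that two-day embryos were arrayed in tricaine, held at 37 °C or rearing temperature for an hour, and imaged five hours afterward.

That header stops me. Gentle heating seems to raise this reporter by working the muscles, and tricaine during that single hour removes the response. A power calculation from this pilot would probably be chasing noise. I'll repeat it with 20–30 embryos per group, heated or unheated, with or without tricaine, sedating the drug-free pair only for photographs. That pair's heated-to-unheated ratio of means and its scatter will feed my sample size. The activity explanation is still provisional, so the tricaine pair will show whether the suppression holds in our fish.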